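Reading a blot quickly, you might reject a clone that was engineered to express CRY1 but contains less of it than its parent. This clock protein represses its own production, and such a clone can still work, possibly with feedback explaining the low level. Measuring repression of its targets is the better test. Whenever acceptance depends on a property that some true cases lack, those cases are systematically lost.

**Exercise**

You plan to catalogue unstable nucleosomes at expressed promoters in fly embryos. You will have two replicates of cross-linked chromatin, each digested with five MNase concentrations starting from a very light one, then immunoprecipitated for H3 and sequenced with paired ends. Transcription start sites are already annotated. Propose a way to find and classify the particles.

**Solution**

It is natural to require a nucleosome-sized peak that later disappears. That repeats the mistake of requiring extra CRY1, although the mechanism is different. Fragile particles are cut internally at the very first dose, so the required peak is missing and their promoters seem depleted. A profile of all sizes also fails, because short fragments are too small a share of that library.

As with the clones, choose a readout that the true cases can pass. Pool consistent replicates, keeping doses apart. Separate fragments under 140 bp from those of 140–200 bp, and normalize each class to its own total.

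Call positions from the lightest digest's short class, requiring at least five fragments. Keep those that overlap no ordinary nucleosome, or whose normalized short signal is at least four times the mononucleosomal signal in that digest. Finally, classify as fragile the positions whose short signal declines steeply with increasing MNase.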